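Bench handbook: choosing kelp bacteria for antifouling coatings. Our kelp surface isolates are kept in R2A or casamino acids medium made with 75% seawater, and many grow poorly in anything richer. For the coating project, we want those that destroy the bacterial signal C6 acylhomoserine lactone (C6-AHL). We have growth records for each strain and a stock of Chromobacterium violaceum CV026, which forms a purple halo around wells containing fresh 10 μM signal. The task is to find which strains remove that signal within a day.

Grow the strains in their usual medium, but expose them to AHL in phosphate-buffered saline (PBS). These seawater media can abolish the CV026 response without any cells, so dosing cultures directly can make every strain look active. The cause is unsettled, and buffering the medium may not cure it.

1. Incubate 10 μM C6-AHL in sterile PBS under the conditions below and confirm a strong halo. This shows that the buffer preserves a readable signal.
2. Grow each strain for about 24 hours, or until turbid, to obtain enough cells.
3. Spin 0.5 mL at 7,000 × g for 5 minutes, remove all the medium, and wash once with PBS. This step matters most, because the medium is the source of the false positives.
4. Resuspend in 0.5 mL of 1× PBS containing 10 μM C6-AHL (2 μg/mL).
5. Shake at 30°C and 150 rpm overnight, up to 24 hours. Include cell-free PBS with and without AHL to define full signal and background.
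6. Confirm a final pH below 7.5, since alkalinity alone inactivates AHL.
7. Overlay LB agar with 5 mL of 0.7% soft agar containing overnight CV026 diluted 1:100. Pellet the samples and load supernatants into 6 mm wells, using equal volumes so that halos are comparable.
8. Read after 24 hours at 30°C. Count reduced or absent halos only if the incubated AHL control is clearly purple.
9. Retest hits with cells killed at 100°C for 15 minutes. Continued loss points to adsorption or heat-stable activity.
10. Confirm depletion independently of the biosensor by ethyl acetate extraction and liquid chromatography with mass spectrometry. Percent loss is 100 × (1 − sample signal / incubated control signal).

A negative does not exclude activity, because pelleting discards secreted enzymes and PBS may stress salt-dependent strains. Any saltier buffer must also pass step 1.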